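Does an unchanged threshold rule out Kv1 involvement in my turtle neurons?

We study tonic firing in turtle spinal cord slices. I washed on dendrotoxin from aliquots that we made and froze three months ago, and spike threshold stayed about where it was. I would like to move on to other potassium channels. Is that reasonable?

Frozen dendrotoxin may lose potency within weeks, even when prepared correctly, so your channels may never have been blocked. Test that batch through your perfusion system on a known responder, such as rodent Purkinje cells, whose spontaneous inhibitory currents should increase, or repeat with fresh toxin. The suggested four-week limit is weakly supported, so trust the control over the date. Also restore the baseline interspike voltage with steady current before comparing spikes. Threshold may fall only 1.5 to 4 mV, and depolarization can hide that by inactivating sodium channels.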